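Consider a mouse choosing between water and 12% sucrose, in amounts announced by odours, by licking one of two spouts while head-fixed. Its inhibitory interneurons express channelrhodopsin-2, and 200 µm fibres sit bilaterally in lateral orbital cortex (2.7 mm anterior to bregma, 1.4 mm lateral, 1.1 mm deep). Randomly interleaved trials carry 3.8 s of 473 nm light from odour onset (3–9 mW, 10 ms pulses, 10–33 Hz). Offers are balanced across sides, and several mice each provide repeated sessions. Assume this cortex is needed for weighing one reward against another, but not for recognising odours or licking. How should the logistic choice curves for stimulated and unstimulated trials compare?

Let's draw the probability of choosing sucrose against the log ratio of the offered amounts. The midpoint gives us relative value, and the steepness tells us how consistently the mouse compares offers.

Silencing through interneurons was largely developed in mouse sensory and motor cortex. It relies on inhibitory cells that follow light pulses, dense local connections onto pyramidal cells, and enough light reaching the tissue. Orbital cortex is deeper and differently layered, but it has the same basic inhibitory circuit, and our fibres deliver several milliwatts locally. Some firing may escape between pulses at 10 Hz, but we only need to disrupt the computation. Incomplete silencing should reduce the effect without reversing it.

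The method also assumes that the light itself is behaviourally unimportant, and our fibres are fairly near the eyes. Could a visible flicker distract the mouse? It may well be detectable, but to mimic silencing it would have to keep spoiling a well-practised, rewarded odour choice over repeated sessions. The light is bilateral, is delivered inside tissue and predicts neither side nor reward, so we would expect habituation and little lasting effect. Shielded connectors and opsin-free mice would confirm that. Heating should also be minor, since average power is at most about 3 mW per fibre.

We should therefore expect a flatter logistic curve on stimulated trials, with more choices of the offer that the mouse normally rejects. It should still lick and complete trials, but may lean more on habits such as a favoured side or repeating its last choice. The midpoint may move in individual mice, but we have no reason to predict a consistent shift towards water or sucrose. The main signature is a reduced slope.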